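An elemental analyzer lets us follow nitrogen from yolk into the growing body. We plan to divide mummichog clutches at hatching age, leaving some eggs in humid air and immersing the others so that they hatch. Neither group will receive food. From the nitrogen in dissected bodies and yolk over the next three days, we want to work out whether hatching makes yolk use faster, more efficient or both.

Begin with the nitrogen balance. If yolk loses an amount L and the body retains a share e, an enclosed embryo gains G = eL. The ratio G/L therefore recovers its efficiency.

A hatchling has another source. Water that looks clean can carry microbes, biofilm and debris, all of which may contain nitrogen. If swallowed material contributes S, either as tissue or as gut contents, then G = eL + S. Defining f = S/G gives G/L = e/(1 − f). Were a third of the gain swallowed, efficiency would appear 50% too high.

Total nitrogen cannot separate e from S. Nor does a shrinking yolk rule out feeding, because both can happen together. We need direct evidence of when S is still negligible, which leads to these steps.

1. Sample every clutch at division, then both groups at matched ages. Include several early times, since yolk may disappear and guts may fill within two days.
2. Before drying any fish, photograph it from below under a dissecting microscope, opening the belly if it is opaque. Record yolk, foreign contents and feces separately, using the siblings in air as the reference. Everything else depends on this inspection.
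3. Keep conversion claims to samples before ingestion starts. If that window is too short, try rinsed larvae, filtered water and frequent container changes, then inspect again.
4. For each clutch and treatment, calculate L per day for rate and G/L for efficiency, keeping gut contents out of both fractions. Gutting later samples cannot rescue them, because absorbed nitrogen remains.
5. Check whether hatchlings pull ahead before foreign material appears. If they do so only afterward, or guts cannot be read, report greater growth in water and name both possible sources.

This concern rests on qualitative observations of one frog species, with the contribution to growth unmeasured. Step 2 tests whether these fish ingest anything.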